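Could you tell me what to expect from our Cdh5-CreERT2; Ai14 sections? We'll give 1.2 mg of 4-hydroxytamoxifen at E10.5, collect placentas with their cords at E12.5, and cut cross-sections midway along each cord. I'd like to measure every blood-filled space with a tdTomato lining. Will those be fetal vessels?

Identifying cells by one label misleads when another local population shares it. Stromal cells from rat fat, for instance, already express several myelin-lineage markers, which exaggerates their conversion in reprogramming experiments.

In the labyrinth, your pulse would mark endothelium and about 70% of hematopoietic progenitors, plus sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, leaving MCT4-positive layer II blank. Trophoblast Cdh5 expression is the likely reason, and maternal spaces end up edged in red.

That confusion requires trophoblast and maternal blood channels, and the middle of the cord has neither. Expect red endothelium around the umbilical vessels, perhaps with a few labeled blood cells inside. Measure those spaces as fetal vessels, just as you intended.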